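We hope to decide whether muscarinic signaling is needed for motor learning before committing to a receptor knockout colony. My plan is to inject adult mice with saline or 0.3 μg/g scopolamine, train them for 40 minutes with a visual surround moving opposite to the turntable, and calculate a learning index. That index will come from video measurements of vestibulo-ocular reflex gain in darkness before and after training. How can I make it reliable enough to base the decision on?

Your index needs two good dark recordings, so secure the pupil tracking first. The customary pilocarpine drops may leave pupils too wide after scopolamine. The evidence amounts to anecdote, but lost frames in just one group could distort your comparison of learning.

Add brimonidine 0.2%/timolol 0.5% eye drops to the pilocarpine, which allows tracking at your dose. Give the saline mice exactly the same, so that eye treatment cannot masquerade as a learning deficit.

You will need to find your own schedule. Take a few scopolamine mice through the entire protocol with your usual pilocarpine and the minimum brimonidine/timolol that covers the eye. Record pupil diameter, dropped frames, alertness and temperature, especially during the final test. Repeat another day with pilocarpine only. We don't know whether the drops shift gain, so also test a few saline mice with both regimens on separate days, balancing the order.

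Stay with pilocarpine for everyone if it tracks to the end. Revise the dose and pilot again if the combination lowers control gain, alertness or temperature. Otherwise, collect your learning data with the combination in both groups.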